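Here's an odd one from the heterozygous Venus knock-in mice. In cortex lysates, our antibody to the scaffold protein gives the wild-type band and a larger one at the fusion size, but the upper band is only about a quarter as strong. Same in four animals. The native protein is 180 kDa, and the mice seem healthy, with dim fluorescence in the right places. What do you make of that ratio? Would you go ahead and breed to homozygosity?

My best bet is that the tagged allele really yields less protein, provided the antibody sees both forms equally. Poorer transfer could contribute, but 180 versus 207 kDa seldom explains a fourfold gap. I'd set up a small heterozygote intercross now, but hold off expanding, since the wild-type copy could be hiding a hypomorph.

Look up the immunogen before trusting the ratio. If it's a short peptide from the end carrying Venus, even a polyclonal may underreport the fusion, because some of its binding can depend on the free terminus. In that case, reblot with an antibody against a distant region and see whether the bands even out.

The quickest way to find the cause of a real shortfall is allele-specific RT-qPCR or digital PCR on cortex. Low tagged mRNA points to a retained selection cassette, altered 3' UTR or missplicing. Remove any cassette with Cre or Flp, and sequence the cDNA across the insertion. Normal mRNA suggests an unstable fusion, which may need a different linker or tag position.

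Before blaming stability, run a dilution series of whole SDS lysate on a 3 to 8% Tris-acetate gel, wet transfer overnight at 30 V in the cold, and stain the gel for leftovers.

Homozygotes will be informative in themselves. Check Mendelian ratios, protein level against wild-type littermates, localisation and any known knockout phenotype. If they have only a quarter of the normal protein with an antibody that binds away from the tag, use heterozygotes for localisation and redesign the allele for functional work.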